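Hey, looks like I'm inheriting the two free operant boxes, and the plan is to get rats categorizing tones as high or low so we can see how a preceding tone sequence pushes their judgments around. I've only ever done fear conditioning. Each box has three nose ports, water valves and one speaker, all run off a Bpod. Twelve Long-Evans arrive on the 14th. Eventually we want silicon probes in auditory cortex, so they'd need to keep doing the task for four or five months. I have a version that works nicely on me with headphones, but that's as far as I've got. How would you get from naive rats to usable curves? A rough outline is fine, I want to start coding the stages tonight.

I'd use center poke to start, then left or right for low or high, counterbalanced across rats. Allow roughly six to eight weeks after a week of acclimation and handling, with water restriction and daily weights per your protocol.

- Teach side pokes for about 25 µl, until they do 100 per session.
- Add center initiation, growing the hold gradually to cover your eventual sequence, ideally under 1.5 seconds.
- Introduce 100 ms tones, say 6 and 24 kHz at 65 dB SPL with 5 ms ramps. Initially allow correction, then add 4 second timeouts.
- After three days above 80%, add six to eight log-spaced frequencies and rove level by 5 dB either way.
- Fade in neutral sequences, then interleave biasing ones once performance is stable and unbiased.

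Over months, rewarding the physically correct answer can train your effect away, and even rewarding ambiguous targets regardless of choice can shrink it. I'd put each sequence's reward boundary at the rat's own perceptual shift, so compensating doesn't pay. After each trial, estimate those shifts (zero for neutral) alongside a shared side bias, which stays out of the boundary. Pilot briefly to get priors that steady the estimates, then save biasing trials for recording. This isn't established in rats, so simulate it first and watch for shrinking shifts.

Your headphone settings won't transfer directly, so calibrate the speakers at head position. If long holds fail, play the sequence before the poke and log the gap. Tonight, make reward rule and boundary per-trial parameters and add side bias correction based on neutral trials.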